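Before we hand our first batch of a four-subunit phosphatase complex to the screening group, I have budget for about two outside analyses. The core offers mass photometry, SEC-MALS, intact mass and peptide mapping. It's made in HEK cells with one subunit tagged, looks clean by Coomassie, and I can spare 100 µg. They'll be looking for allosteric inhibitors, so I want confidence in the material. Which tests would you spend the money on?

I'd buy mass photometry and peptide mapping.

Mass photometry shows what fraction of the particles are complete complex, using only a few micrograms. With one tagged subunit, subcomplexes can hide behind a clean gel, and an allosteric site may exist only in the full assembly. It runs at about 10 to 20 nM, so ask for measurements in screening buffer, without BSA or detergent, both straight after dilution and after an assay-length wait.

Peptide mapping confirms all four subunits and can reveal phosphorylation. Allow 10 to 20 µg, and ask for a search against the whole human proteome, because endogenous HEK paralogs, regulators or other phosphatases can copurify and distort a screen. If an untagged subunit has an early internal methionine, ask them to look for N-terminal peptides from both possible starts. A subunit that starts late can assemble and look clean yet lack a segment needed for regulation.

SEC-MALS could consume most of your sample, but is the better choice if the complex dissociates at nanomolar concentrations and you need to confirm assembly at higher ones. Intact mass is best saved for suspected clipping, an N-terminus that mapping leaves in doubt, or a modification you need to quantify.

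Use some of the remainder in house to check linear rates, inhibition by a known inhibitor, and activity after a freeze-thaw. If possible, compare with the catalytic subunit alone on a phosphoprotein or peptide substrate, since small generic substrates can miss allosteric regulation. Keep a few aliquots as the reference for batch two.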